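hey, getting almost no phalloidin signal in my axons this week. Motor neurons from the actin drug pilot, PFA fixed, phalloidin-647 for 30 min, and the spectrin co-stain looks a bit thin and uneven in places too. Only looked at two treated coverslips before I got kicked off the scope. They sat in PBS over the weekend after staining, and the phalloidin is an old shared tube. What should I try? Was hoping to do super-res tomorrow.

My bet is that the phalloidin washed off over the weekend, as the 647 conjugate dissociates readily in PBS.

- Restain with a fresh or borrowed tube at about 0.5 µM, for an hour at room temperature or overnight at 4°C. Rinse briefly just before imaging.
- Check a vehicle coverslip first. If only treated axons are dim, suspect the drug: latrunculin strips F-actin and can disrupt spectrin, while jasplakinolide competes with phalloidin. At 10 µM it can also leave spectrin gaps in sensory axons, though motor neurons may differ.
- Try the old tube on a spare control to see whether it has gone off.

If vehicle stays dim or its spectrin is patchy too, fix new cells in fresh, methanol-free 4% PFA. Tomorrow is realistic if the restained control is bright, and otherwise you can image spectrin alone. Pick axons by tubulin or brightfield and compare spectrin coverage with vehicle, since skipping patchy stretches could hide a drug effect.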